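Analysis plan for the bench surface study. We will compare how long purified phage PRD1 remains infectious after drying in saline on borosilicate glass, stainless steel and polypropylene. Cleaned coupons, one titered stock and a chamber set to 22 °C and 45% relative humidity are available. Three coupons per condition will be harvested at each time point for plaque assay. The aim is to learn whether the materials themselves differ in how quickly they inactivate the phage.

The primary comparison will be made at equal infectious units per wetted area. Identical drops would bead on polypropylene and spread on glass, and denser deposits stay detectable longer, confounding material with geometry.

We will measure 2 µL footprints from scaled photographs and calculate density as concentration × volume / wetted area. The target is 10⁵ units/mm², with a second series at 10⁴. Equal doses and volumes will cover equal marked areas. If liquid retracts or escapes, we will instead set concentration to target density × footprint / drop volume, and report the unequal doses and drying times.

Sampling will run from deposition until titers are undetectable. Log titer will be fitted against log time, allowing curvature and excluding time zero. Survival is the time of crossing a common detection limit, reported with confidence intervals.

On a plot of log survival against log density, a shared curve will suggest a density effect, while separation will suggest other material effects. Because matching is an extrapolation beyond glass surfaces, we will check on steel that doubling both dose and area leaves survival similar.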